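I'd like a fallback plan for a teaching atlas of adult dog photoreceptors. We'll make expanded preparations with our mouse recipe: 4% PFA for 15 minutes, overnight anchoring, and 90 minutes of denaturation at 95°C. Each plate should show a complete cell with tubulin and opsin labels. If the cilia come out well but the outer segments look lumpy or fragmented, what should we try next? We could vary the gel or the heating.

A failure confined to one compartment would be informative, because your recipe treats sturdy and fragile compartments alike. When only the fragile one deforms, it may have been inadequately secured at the outset. The damage appears after swelling, so the later steps tend to get the blame.

In dog retina, the pattern you describe is what 15 minutes of fixation produces. The cilium withstands processing, whereas the outer segment's membrane stacks probably haven't been stabilized enough. Adjusting gels and heating could use up your eyes while leaving that first step untouched.

Change the fixation, preferably before you begin. With the cornea, lens and vitreous removed, immerse the eyecup in 4% PFA for 3 hours and then 2% PFA for 24 hours. Only then cut 5 mm punches and separate the neural retina from the pigment epithelium. You might expect so much crosslinking to restrain the gel, but expansion remains about fourfold and ciliary proteins keep their localization, while outer segments are better preserved. Leave the heating exactly as it is, because the long schedule was validated with it. Select plates by comparing rhodopsin and cone arrestin staining with an unexpanded section.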